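A newborn yeast cell swells for a while before committing to division. Geneticists use that added volume to judge its brakes on division. But a slow grower adds less in the same time, and so seems to have lost a brake.

Now take Arabidopsis infected with a wilt fungus. Choose the least stunted families and you may choose the most colonised, probably because fast development goes with both. In each case, the ranking reflects something nobody meant to rank.

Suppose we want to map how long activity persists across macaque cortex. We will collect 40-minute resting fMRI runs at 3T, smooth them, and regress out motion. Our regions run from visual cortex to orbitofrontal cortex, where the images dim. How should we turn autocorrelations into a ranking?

Notice that these regions differ in recording quality too. Whatever else raises a score can carry a group to the top. Our counterpart of growth rate or development speed is temporal signal-to-noise ratio, tSNR. In human ventromedial prefrontal cortex, low-tSNR voxels can show longer autocorrelation, possibly because their noise is slow. We might therefore credit the monkey's orbitofrontal neurons with an artifact's persistence.

Human findings are mixed, and for macaques this is only a suspicion, so test whether poor signal is imitating long timescales. Divide each voxel's mean, taken before denoising, by its standard deviation. Plot decay time against that tSNR, and regress it out. Repeat in an independent acquisition, and trust the ranking only as far as the residual maps agree.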